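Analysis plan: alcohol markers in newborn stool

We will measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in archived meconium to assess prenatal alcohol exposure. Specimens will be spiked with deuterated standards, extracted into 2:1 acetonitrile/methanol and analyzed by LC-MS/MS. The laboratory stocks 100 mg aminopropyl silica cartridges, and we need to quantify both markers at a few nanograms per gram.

Loaded cartridges will be rinsed with methanol and dried, then treated with 1 mL portions. EtS will be collected in 5:95 ammonium hydroxide (25%)/acetonitrile. Acetonitrile leaves EtG and meconium interferences bound, whereas ammonia in methanol would release them together. Only afterward will we wash away interferences with 1% formic acid in methanol, then methanol. After drying the cartridge, we will collect EtG in 3% formic acid in methanol. Fractions will be evaporated separately to avoid signal-suppressing ammonium formate. Because evidence covers one sorbent brand, we will first assay every fraction from spiked meconium.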